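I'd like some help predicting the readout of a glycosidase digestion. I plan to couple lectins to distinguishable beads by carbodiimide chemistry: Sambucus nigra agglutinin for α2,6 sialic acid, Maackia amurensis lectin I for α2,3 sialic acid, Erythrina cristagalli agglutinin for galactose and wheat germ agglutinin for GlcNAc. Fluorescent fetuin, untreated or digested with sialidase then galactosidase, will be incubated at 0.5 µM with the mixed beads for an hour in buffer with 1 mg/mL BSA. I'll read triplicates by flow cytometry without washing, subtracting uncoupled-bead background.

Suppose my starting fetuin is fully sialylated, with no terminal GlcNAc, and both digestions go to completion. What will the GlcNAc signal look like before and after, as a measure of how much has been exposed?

The branches of fetuin's N-glycans end in sialic acid, attached to galactose, attached to GlcNAc. Complete digestion with both enzymes therefore takes terminal GlcNAc from none to roughly eight or nine residues per molecule. A probe specific for terminal GlcNAc would go from background to a strong signal.

The difficulty is that wheat germ agglutinin also binds N-acetylneuraminic acid, whose acetamido group fits the same sites. Each contact is weak, but fully sialylated fetuin presents roughly a dozen or more sialic acids across its N- and O-glycans, and a bead coated with multivalent lectin favours binding to such clusters. At 0.5 µM, without washing, that binding should be substantial and could match or exceed binding to the digested protein. Internal GlcNAc can contribute as well. Subtracting uncoupled beads removes none of this, because it is real lectin binding.

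The two digestions consequently push the signal in opposite directions. Sialidase removes one set of ligands and leaves galactose-capped chains that bind less well, so the signal should fall. Galactosidase then uncovers GlcNAc, and the signal should recover to some degree. Comparing only untreated and doubly digested protein merges that loss and gain.

Expect the wheat germ agglutinin signal to be already strong before digestion and still appreciable afterwards, with perhaps little change or even a decrease despite complete exposure. The exact balance cannot be predicted, and the difference does not measure exposed GlcNAc. Add a sialidase-only sample as the baseline for the galactosidase step, and preferably use Griffonia simplicifolia lectin II, with calcium in the buffer, which should stay low until galactose is removed. Falling Sambucus and Maackia signals after sialidase, and an Erythrina signal that rises and then falls, will confirm the two steps.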